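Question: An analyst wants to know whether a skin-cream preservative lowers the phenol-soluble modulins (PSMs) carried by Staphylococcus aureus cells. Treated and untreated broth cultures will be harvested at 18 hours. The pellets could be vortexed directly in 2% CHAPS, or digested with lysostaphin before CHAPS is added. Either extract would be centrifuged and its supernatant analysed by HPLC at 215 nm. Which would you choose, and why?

Model answer: Both routes discard a sediment, but the second changes what is available to settle. An analyte that follows the unwanted fraction is undercounted, however thorough the extraction seems. In gradient separations of partly digested membrane complexes, for instance, a labelled fragment can lag behind the collected peak, possibly detached by detergent, and so escape the tally.

Here the unexamined fraction is cell debris. PSMs are amphipathic and might adsorb to proteins or lipids exposed by digestion. Readings would be low, and any effect of the preservative on that loss could be mistaken for an effect on PSM levels.

I would choose direct extraction. Although lysis releases more proteins, it recovers less PSM than washing intact cells, a finding limited to one strain and not yet explained. I would vortex for 10 minutes in 300 µl per 5 ml of culture, then centrifuge at about 20,000g for 5 minutes. On SDS-PAGE at equal cell equivalents, the wash should show fewer bands than a lysate. I would report surface PSM, using the lysate only as a breakage control and never as a total.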